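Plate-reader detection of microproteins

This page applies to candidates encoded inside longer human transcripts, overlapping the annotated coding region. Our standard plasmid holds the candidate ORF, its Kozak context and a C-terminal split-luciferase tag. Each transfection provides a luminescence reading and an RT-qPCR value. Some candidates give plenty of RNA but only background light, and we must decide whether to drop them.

1. Keep these candidates until you have tested their native leaders. Ribosomes can bypass a start codon stripped of its upstream sequence, so a dark well may reflect the cloning.
2. Reclone with everything from the transcript's 5′ end, because that sequence can help more than its AUGs hinder.
3. Also build the long version with its upstream AUGs mutated. They still repress, so this version may be brightest. Reserve the intact leader for questions about regulation.
4. Give all three plasmids identical tags and 3′ sequences, which can also affect output. Compare background-subtracted light per unit of mRNA. A rise with the long leaders implicates the original design.
5. Measure in cells with the delivery method you will actually use. An advantage with DNA can diminish with transfected mRNA and invert in extracts, so a bright cell-free reaction does not validate a plasmid.
6. Mutate the candidate's own start codon and check that the signal disappears, since luminescence cannot reveal product size.

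Evidence for this effect is narrow, and many ORFs work alone, so let step 4 decide for each candidate.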